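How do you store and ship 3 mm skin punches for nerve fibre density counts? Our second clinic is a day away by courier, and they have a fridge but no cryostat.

Have the second clinic fix and cryoprotect the punches, then ship them chilled for you to section. A fridge is all they need.

1. Put each punch straight into cold Zamboni's fixative or fresh 2% paraformaldehyde-lysine-periodate (PLP), handling it only by the deep edge. Zamboni's keeps better, so it suits a remote clinic. Avoid routine formalin, which can fragment fibre staining.
2. Fix at 4°C for 12 to 24 hours, recording the times.
3. Rinse in 0.1 M phosphate buffer and transfer to 20% glycerol in phosphate buffer, at least overnight. Samples can wait in this in the fridge for several days.
4. Ship overnight in full, leakproof tubes inside a sealed bag with absorbent material. Use an insulated box with refrigerated gel packs, and no dry ice.
5. On arrival, freeze and cut 50 µm sections perpendicular to the surface for free-floating PGP9.5 staining. Spare sections keep at −20°C in antifreeze solution.

If staff can't manage the solution change, they can send punches in fixative on the day of biopsy for you to transfer on arrival. The catch is that courier delays prolong fixation, so book biopsies for Monday to Wednesday.

Send prefilled, labelled tubes, and match fixative and timing at both clinics so that processing doesn't masquerade as a difference between your patient groups.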